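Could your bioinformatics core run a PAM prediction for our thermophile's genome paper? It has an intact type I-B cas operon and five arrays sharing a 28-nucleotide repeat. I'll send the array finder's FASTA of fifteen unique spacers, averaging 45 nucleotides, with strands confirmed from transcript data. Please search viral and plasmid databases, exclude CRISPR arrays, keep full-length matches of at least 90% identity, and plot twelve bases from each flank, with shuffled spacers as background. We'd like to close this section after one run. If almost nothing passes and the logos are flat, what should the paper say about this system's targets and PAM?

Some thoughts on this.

Fifteen spacers is a small sample, and thermophile viruses are poorly represented in databases, so an empty search would be unsurprising. Transcript data settle orientation, and excluding arrays removes trivial matches. Still, the lengths bother me. Type I-B spacers usually run in the middle to upper thirties, so an average of 45 is long.

Repeat plus spacer comes to 73 nucleotides, which would also fit a 37-nucleotide repeat and a 36-nucleotide spacer. Could the finder have misplaced the boundary? These arrays average only about three spacers each, and repeats accumulate mutations, particularly at the old end of an array. With so few copies, one divergent terminal repeat could shorten the consensus and leave roughly nine repeat bases attached to every reported spacer.

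Those bases would sabotage this search. A full-length match at 90% identity permits only four mismatches in 45, whereas nine unrelated bases contribute about seven. Even a perfect protospacer would usually fail. For any survivor, one flank would be displaced, and if the extra bases sit on the PAM side, the PAM would fall inside the alignment and be missing from the logo. Shuffled spacers would reveal none of this. Unusually long spacers remain possible, but I think a boundary error is more likely.

Before the single run, I would align the fifteen spacers at each end alongside the raw arrays, look for nearly invariant terminal bases, and return any such bases to the repeat. Then I would run the search as planned with the verified spacers.

A flat result from the unchecked FASTA supports no statement about targets or PAM. If it stays flat after the boundary check, the paper should say that too few protospacers were found in current databases to identify targets or infer a PAM, without implying that the system is inactive or lacks a PAM requirement.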